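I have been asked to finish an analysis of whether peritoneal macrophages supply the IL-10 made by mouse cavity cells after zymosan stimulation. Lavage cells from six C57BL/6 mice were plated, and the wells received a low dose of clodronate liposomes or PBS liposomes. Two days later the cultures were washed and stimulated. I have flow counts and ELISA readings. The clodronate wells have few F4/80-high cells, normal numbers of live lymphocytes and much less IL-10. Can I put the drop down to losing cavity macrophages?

Liposomes injected into the peritoneum travel through lymph to blood, so even a small dose kills most Kupffer cells. Had these mice been injected, I would need early liver samples and TIM4 staining, because replacement cells can restore the counts and conceal that loss.

Here, though, the liposomes went into wells after the cells were harvested. No liver or omentum was exposed, and neither could contribute to the supernatant. I will compare clodronate and control wells, paired by donor, and report that depleting cavity macrophages lowers IL-10 in these cultures.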